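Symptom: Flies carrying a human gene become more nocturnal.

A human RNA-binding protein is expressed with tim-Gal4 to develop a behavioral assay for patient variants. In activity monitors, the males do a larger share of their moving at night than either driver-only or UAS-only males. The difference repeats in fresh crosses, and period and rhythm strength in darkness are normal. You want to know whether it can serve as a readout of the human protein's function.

Possible cause: Even an irrelevant protein driven by tim-Gal4 can shift day/night activity and spare free-running rhythms. Neither parental control makes a driven protein, so repeating those crosses cannot exclude this.

Remedy: Cross tim-Gal4 to UAS-lacZ and UAS-luciferase, matching background, copy number and, ideally, insertion site. Record these alongside your flies and all parental controls. Score each fly as (day − night)/(day + night), using mean activity, and compare genotypes by ANOVA with Tukey's test. Adopt the readout only if the human protein differs consistently from both unrelated proteins and its parental controls.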